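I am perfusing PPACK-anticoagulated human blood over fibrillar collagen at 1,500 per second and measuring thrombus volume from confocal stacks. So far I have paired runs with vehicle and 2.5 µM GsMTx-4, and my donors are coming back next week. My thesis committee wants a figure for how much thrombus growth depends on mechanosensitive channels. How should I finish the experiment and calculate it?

Add two arms before you quote a figure. At your dose, GsMTx-4 also cuts calcium responses through the ATP-gated channel P2X1 by about 40%. Because P2X1 supports thrombus growth in whole blood, your present comparison can overstate the mechanosensitive contribution.

1. Confirm that 1 µM NF449, a P2X1 antagonist, abolishes the response to 10 µM α,β-methylene ATP. Use Fura-2-loaded washed platelets with external calcium and 0.32 U/mL apyrase, and test your GsMTx-4 dose alongside.
2. Divide each donation into solvent-matched arms containing vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), or both drugs (NG).
3. Make NG against N your main comparison, since P2X1 is then blocked on both sides.
4. For each donor, calculate 100 × (1 − NG/N). Also give 100 × (N − NG)/C, which expresses that loss as a share of untreated volume, and label both denominators.

If N matches C, check for desensitised P2X1 or failed antagonist. Tell your committee that you measured the P2X1-independent, GsMTx-4-sensitive component. Assigning it to Piezo1 would take genetic evidence.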